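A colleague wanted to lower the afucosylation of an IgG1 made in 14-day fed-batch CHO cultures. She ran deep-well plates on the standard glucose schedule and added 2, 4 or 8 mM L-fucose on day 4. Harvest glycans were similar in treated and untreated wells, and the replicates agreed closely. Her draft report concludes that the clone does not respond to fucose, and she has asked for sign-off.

The conclusion should read "inactive as a day 4 bolus with full glucose feeding." Close replicates show precision, but every treated well shared a regimen that can hide a useful precursor, possibly by leaving it scarce beside glucose.

Before dropping fucose, she should substitute it for 8, 17, 33 and 67% of the glucose mass at each feed from day 4, holding total sugar constant and keeping glucose-only controls. She should track viability, osmolality and residual glucose, and answer any depletion by reducing the fucose share rather than adding glucose separately.

The readout should be complex afucosylation, which is total afucosylated minus high-mannose glycans, calculated before normalizing to controls. Fucose can lower both groups. The smallest useful share will probably be mid-range, as high shares can cost about a fifth of the titer. Any hit needs confirmation with the production clone in pH-controlled bioreactors.

Substitution has not helped in every lab, and its apparent advantage could come from dose or timing. She can check by repeating each fucose schedule in wells that keep their full glucose.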